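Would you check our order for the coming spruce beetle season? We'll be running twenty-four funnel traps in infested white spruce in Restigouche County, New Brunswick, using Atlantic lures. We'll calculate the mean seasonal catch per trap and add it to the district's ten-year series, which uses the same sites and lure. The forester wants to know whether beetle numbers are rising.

Your order is right. The Atlantic lure is a poor choice when the goal is to collect the most beetles from infested New Brunswick stands, where MCOL, seudenol and spruce terpenes yield several times more. Your goal, though, is a comparison with a series built on the Atlantic lure. Changing bait could by itself look like a severalfold population increase, and would require a side-by-side calibration first. Keep the same sites, trapping period and servicing schedule, buy the Atlantic lures, and compare the seasonal mean with earlier years as usual.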